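A parent stock's peculiarities enter every measurement built on it. Inbred flies can lay many eggs that arrest very early, so their poor hatching hides a separate defect in a mutant's embryos. Examining each developmental stage reveals the difference, whereas subtracting a fixed failure rate is unsafe.

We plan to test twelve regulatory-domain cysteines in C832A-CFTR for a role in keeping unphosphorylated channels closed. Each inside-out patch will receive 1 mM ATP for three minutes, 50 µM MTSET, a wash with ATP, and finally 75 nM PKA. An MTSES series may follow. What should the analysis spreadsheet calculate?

Each reading again combines parent and mutation, and a single total cannot show which contributed.

- The inbred flies match C832A.
- Early arrest matches the parent's response to reagent.
- Staging embryos matches testing before and after PKA.

The direction differs, since testing against "no change" here would create false hits.

MTSET can multiply C832A current by two to three in either state, probably through native cysteines. A wash-resistant tripling is thus uninformative, while responsive sites can give about 12- to 21-fold before PKA. Cancel the MTSES series, because 50 µM can irreversibly suppress the parent too far for reliable normalization.

Laboratories don't all agree, so measure your own parent instead of dividing by three. For every construct, divide leak-subtracted current after MTSET by the ATP baseline, and separately by the PKA plateau. Test each fold increase against the parent's. For hits, apply MTSET after PKA in fresh patches, where relief of inhibition should leave mutant and parent responding similarly.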